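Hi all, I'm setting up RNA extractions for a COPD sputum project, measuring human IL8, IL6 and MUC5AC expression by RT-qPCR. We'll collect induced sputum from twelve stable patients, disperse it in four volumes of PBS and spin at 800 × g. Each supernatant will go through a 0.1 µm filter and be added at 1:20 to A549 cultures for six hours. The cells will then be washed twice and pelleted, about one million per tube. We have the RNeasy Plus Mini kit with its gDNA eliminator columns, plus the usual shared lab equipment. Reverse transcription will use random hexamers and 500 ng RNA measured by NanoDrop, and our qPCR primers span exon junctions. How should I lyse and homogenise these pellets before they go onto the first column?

The material being extracted is about one million washed A549 cells, so the question is whether exposure to sputum makes these pellets behave differently from untreated ones.

Sputum itself can need mucolytics and vigorous disruption, but here it has been diluted, centrifuged, filtered, diluted again into medium and washed off. Little mucus or extracellular DNA should remain, and the spin and 0.1 µm filter should exclude patient cells and essentially all bacteria. Bead beating therefore has nothing to add. Soluble RNases and vesicles could pass the filter, but two washes should remove most of them, and guanidinium lysis with a reducing agent inactivates residual RNase. Any MUC5AC induced over six hours is unlikely to make the lysate unmanageably viscous.

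Column overload is also unlikely, since one million cells is well within the kit's capacity. Genomic DNA could inflate the NanoDrop reading, but the eliminator column addresses that, and junction-spanning primers further limit its contribution to the qPCR. The remaining issue is the ordinary viscosity of cellular DNA, which can clog the first column and is readily dealt with by shearing.

The standard kit procedure is the right choice, with high confidence. Remove the residual wash completely, flick the pellet loose and add 350 µl of Buffer RLT Plus containing 10 µl of β-mercaptoethanol per ml. Vortex for about 30 seconds, until no clumps remain, then pass the lysate five to ten times through a 20-gauge needle on an RNase-free syringe, slowly enough to limit foaming. Load the homogenate directly onto the gDNA eliminator column, spin for 30 seconds at 8,000 × g or more, and keep the flow-through for the ethanol and RNA binding steps.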